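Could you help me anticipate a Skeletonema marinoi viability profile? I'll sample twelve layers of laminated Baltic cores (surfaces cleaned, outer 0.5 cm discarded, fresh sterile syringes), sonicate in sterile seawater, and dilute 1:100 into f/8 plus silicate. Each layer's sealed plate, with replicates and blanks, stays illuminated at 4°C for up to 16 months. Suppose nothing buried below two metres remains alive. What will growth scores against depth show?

Skeletonema resting cells germinate and grow at 4°C given light and silicate, and 16 months allows ample time for slow starters. Could young cells dragged down during coring make dead layers score positive? They would have to reach the core's interior, but smearing mainly affects the outside, which you discard, and intact laminae argue against mixing. Fresh syringes and separate sealed plates leave little route for later transfer.

Expect strong, early growth in the upper layers, generally becoming later and patchier among replicates as survivors dwindle with depth. Scores will reach zero at or above two metres, and all deeper layers will stay negative, like the blanks.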